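Mutating a catalytic aspartate is supposed to reveal whether an intramembrane protease acts by cleaving. I've been reading that the same residue can help hold and protect an uncut partner, so the mutant loses both abilities and cleavage is wrongly implicated. Any supposedly selective change could hide a second loss like that.

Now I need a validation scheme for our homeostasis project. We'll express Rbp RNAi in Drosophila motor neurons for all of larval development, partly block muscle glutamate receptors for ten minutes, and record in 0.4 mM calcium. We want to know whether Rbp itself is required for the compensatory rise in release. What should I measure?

The hairpin is my aspartate mutation, and the remaining release machinery is the binding I'd assume was intact. The challenge is brief, but the knockdown lasts days. If other components fade meanwhile, failed compensation would exaggerate the need for Rbp.

Unlike the protease's, my extra losses lie in other genes. Rbp RNAi leaves these cells about half their unc-13 mRNA, little more Unc-13A than direct silencing would, and less cac and Rim. Target and off-target checks won't reveal that.

I'll therefore quantify all three beside Rbp in sorted neurons, against matched non-targeting controls, then stain active zones. Wherever a partner drops, I'll restore it or seek a perturbation sparing it before claiming that Rbp itself is required.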